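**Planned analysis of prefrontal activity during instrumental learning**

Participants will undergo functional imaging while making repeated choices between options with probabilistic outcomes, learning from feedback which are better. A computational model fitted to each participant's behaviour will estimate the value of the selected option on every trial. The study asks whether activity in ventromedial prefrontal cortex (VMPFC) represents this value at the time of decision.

Higher-valued choices tend to be made with greater confidence, and either quantity can account for VMPFC activity. Modelling value alone would therefore be ambiguous.

Accordingly, every trial will include a confidence rating between decision and outcome. One GLM will contain rating and chosen value as simultaneous, non-orthogonalised modulators of option onset, both z-scored within participant and run to give comparable weights. Weights from an independently specified VMPFC region will be tested against zero and against each other. A value effect must persist under this adjustment to count as distinct from confidence, though its disappearance would not exclude value signals.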